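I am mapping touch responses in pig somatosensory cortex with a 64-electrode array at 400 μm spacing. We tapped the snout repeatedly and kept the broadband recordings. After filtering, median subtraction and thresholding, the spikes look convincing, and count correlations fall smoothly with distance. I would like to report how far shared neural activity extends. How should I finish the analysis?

First redetect your spikes from spatially whitened voltage. Leftover shared background can trigger electrodes together, inflating correlations despite convincing waveforms and smooth falloff.

From your preprocessed voltage X, calculate the channel covariance C and W = (C + εI)^(−1/2), keeping ε small. Exclude moments when WX exceeds 3σ in magnitude, then refit C and W on the remaining X. Whiten the entire recording and threshold around −6σ.

This rests on limited macaque evidence, so compare ±0.5 ms coincidences and correlations against distance before and after, at matched rates, before quoting any spatial extent.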